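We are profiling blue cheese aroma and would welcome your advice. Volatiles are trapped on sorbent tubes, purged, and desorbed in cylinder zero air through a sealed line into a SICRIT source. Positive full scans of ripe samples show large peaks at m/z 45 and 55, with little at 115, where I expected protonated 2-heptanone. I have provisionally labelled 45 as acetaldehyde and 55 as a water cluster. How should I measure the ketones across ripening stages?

In very dry air, this source can protonate small ketones so energetically that full scans look like collision-induced dissociation (CID) spectra. The reagent is then an ion at m/z 29, probably N₂H⁺. The energy released is the ketone's proton affinity minus nitrogen's, roughly 320–350 kJ/mol, against 120–150 with H₃O⁺. Your 45 and 55 could therefore both be pieces of 2-heptanone, and searching for an NO⁺ adduct is unlikely to recover it.

First, scan a blank from m/z 10. Peaks at 29, 30 and 32 indicate dry chemistry, whereas 37 with 55 indicates water clusters.

Next, and most importantly, add air bubbled through pure water downstream of the tube, making up about three quarters of the inlet flow. Equilibrate for at least eight minutes, hold humidity constant, and calibrate on 115 and its hydrate at 133.

Finally, fragment a standard's 115 in argon, starting near 20 V, and compare it with the standard's dry full scan. Shared major fragments support this explanation. The mechanism is inferred from few compounds on one instrument, so test other aroma classes separately.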